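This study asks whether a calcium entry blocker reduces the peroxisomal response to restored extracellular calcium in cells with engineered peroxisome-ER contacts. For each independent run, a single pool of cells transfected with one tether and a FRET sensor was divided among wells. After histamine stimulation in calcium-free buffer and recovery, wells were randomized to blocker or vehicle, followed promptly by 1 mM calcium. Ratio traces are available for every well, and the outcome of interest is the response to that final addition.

The standard analysis compares mean responses between equally transfected groups, which is flawed when the groups carry different linkers. Linkers can alter delivery to peroxisomes and their location, while native contacts can obscure differences that emerge after ACBD5 depletion. Here, both arms share one transfected pool and were randomized just before measurement. They start with the same tether and native contacts, so the standard analysis will be used without knockdown or localization matching.

An analyst unaware of treatment will subtract background and apply uniform quality criteria. Each cell's baseline will be its mean ratio immediately before calcium restoration. Its rise will be the peak within a fixed window minus that baseline.

Values will be averaged by well and then by treatment within each run. The primary estimate will be the mean blocker-minus-vehicle difference, with a paired 95% confidence interval using runs as replicates. Baselines and peaks will also be reported. An interval entirely below zero will be read as a reduced peroxisomal response under the blocker.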